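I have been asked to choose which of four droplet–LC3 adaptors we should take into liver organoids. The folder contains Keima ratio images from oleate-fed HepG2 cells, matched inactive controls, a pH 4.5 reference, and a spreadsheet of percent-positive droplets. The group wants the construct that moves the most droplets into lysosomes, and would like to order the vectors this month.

Sorting the spreadsheet would work if Keima detected delivered droplets equally well with every adaptor. But the strongest construct could load lysosomes enough to weaken their acidity, and I might discard it for working too well. Keima should be about 99% in its acidic form at pH 4.5 but only half at pH 6.5, so our reference cannot reassure me.

I need a detection rate for each construct and control. I'll repeat the imaging with separate LAMP1 and neutral lipid channels and judge enclosure in 3D. Using the neutralized cells' 99th percentile as my cutoff throughout, I'll get the positive shares of enclosed droplets, s, free droplets, b, and all droplets, p. Then I'll compare (p − b)/(s − b) against each control, switching to enclosure counts wherever s is barely above b.

That ranks current residence. Before ordering, I'll check surface LAMP1 and triglyceride in cells and serum-free medium at six hours, since a construct that provokes export would still be shortchanged.

These effects are not established for our adaptors. If s stays high and export doesn't rise, I can rank by simple thresholding.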